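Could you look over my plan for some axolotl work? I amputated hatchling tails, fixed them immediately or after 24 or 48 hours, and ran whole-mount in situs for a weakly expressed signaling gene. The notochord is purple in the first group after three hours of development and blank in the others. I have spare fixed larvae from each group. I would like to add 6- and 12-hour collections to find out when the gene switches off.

Your only positive group is also the only one fixed with its notochord open. Reagents enter this tissue poorly once epithelium covers the cut, so extra collections might simply time wound closure.

First work out conditions on your spare 48-hour larvae. Start with 15 minutes of proteinase K, make every wash in PBS with 0.2% Tween last 10 minutes, and develop in BM Purple with levamisole for about 24 hours. These timings rest on limited, qualitative experience in Xenopus, so pilot them in axolotl. Vary the enzyme around 10 µg/mL at room temperature, looking for notochord signal with the wound epithelium and blastema preserved. Shorten development if matched sense controls darken.

Carry fresh stumps along as positive controls, but let them saturate without stopping the others. Also cut some uninjured tails after fixation. Antisense-specific staining there means the transcript preceded injury.

If healed notochords stay blank, cut sections from unstained larvae and hybridize those. Add the intermediate collections once sections confirm the loss, since even extended processing may leave access unequal.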